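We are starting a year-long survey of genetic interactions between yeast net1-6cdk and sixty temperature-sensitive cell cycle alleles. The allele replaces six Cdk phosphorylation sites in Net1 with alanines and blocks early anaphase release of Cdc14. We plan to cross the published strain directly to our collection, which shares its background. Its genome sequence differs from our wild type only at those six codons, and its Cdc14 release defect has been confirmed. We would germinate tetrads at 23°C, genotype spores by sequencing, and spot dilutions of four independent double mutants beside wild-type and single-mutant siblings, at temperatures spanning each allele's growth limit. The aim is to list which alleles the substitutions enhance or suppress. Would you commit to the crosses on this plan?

A survey like this stands or falls on whether a phenotype that follows net1-6cdk is caused by the six substitutions. The strongest case against that would be a strain that had adapted to poor Cdc14 release by acquiring a suppressor, which then entered all sixty crosses. Here, though, the genome has been sequenced and the release defect confirmed. A linked passenger mutation or an added tag is excluded by the same evidence, and the shared background removes the usual source of segregating modifiers.

Could something escape the sequencing? I know that Net1 acts at the ribosomal DNA, whose repeat number can vary without appearing in a list of sequence differences. An unusual array might alter Cdc14 sequestration or nucleolar segregation, and so modify mitotic mutants. But the array is on chromosome XII and NET1 is on chromosome X, so they will assort independently. A strong array effect should appear as disagreement among your four double mutants and among their single-mutant siblings. It would be unlikely to mimic a consistent interaction. The same reasoning covers unlinked modifiers carried by the collection.

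The crosses themselves might be troublesome, because early Cdc14 release matters in meiosis. However, each diploid will carry a wild-type NET1 copy, so I expect adequate sporulation and viable spores. Some double mutants may die even at 23°C, but tetrads let you infer their genotypes from the surviving siblings, making that lethality a result in its own right. Sequencing the spores avoids reliance on a nearby marker, and spanning each allele's growth limit gives both enhancement and suppression room to show.

Finally, alanines could affect Net1 in ways beyond preventing phosphorylation. That would matter if you were attributing every interaction to early anaphase release. Your stated aim is to list what the substitutions enhance or suppress, and the comparison with siblings measures precisely that.

None of these objections holds up well enough to justify extra work, and I am confident that the design will answer your question. Yes, I would commit to the crosses as planned.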